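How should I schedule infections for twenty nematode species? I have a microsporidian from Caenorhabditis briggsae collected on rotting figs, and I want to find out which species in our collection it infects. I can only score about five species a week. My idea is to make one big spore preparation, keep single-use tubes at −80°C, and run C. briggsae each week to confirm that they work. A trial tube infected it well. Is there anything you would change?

Yes, purify new spores for each week's group and use them that day. One frozen batch gives you consistency, but storage at −80°C can remove its ability to infect barely susceptible species. C. briggsae may go on becoming infected, so you could underestimate the host range with every control passing.

1. Keep infected cultures growing throughout the survey, and time the test larvae to be ready when you harvest.
2. Purify the spores, filter away worms and eggs, count, and plate. They can sit briefly on ice, but do not freeze them. No storage period is known to be safe.
3. Share each preparation among that week's species at equal doses. Repeat the C. briggsae and spore-free controls with every group.
4. Use two or more strains of each species, and include a higher dose. Aim for three replicate rounds, each with new spores.
5. Incubate at 23°C and score meronts and spores at roughly 72 hours. Examine negatives again at 120 hours.
6. Log the age and storage history of the spores, along with infected and total counts.

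If you do use a frozen tube, believe its positives and repeat its negatives with fresh material. Species that only fresh spores infect count as weakly susceptible. Describe the remaining negatives as no infection detected under your conditions. The 95% upper bound is about 3/n, so zero in 100 animals means up to about 3% for that inoculum.

This advice is a precaution based on sparse evidence. It is unclear whether freezing or ageing is responsible, or whether extra spores would compensate. To assess your own stock, test a preparation on the day you make it and again after storage, keeping doses and strains identical. Include the least susceptible host it infects when fresh, and use that host to monitor sensitivity from then on.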